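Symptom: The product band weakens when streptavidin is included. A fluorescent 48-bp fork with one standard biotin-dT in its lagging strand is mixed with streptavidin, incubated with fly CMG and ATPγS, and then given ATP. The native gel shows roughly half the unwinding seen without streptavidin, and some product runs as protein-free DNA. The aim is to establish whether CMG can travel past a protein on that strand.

Remedy: Change the order before concluding that CMG stalls, because protein already on a short fork can halve the yield, apparently by hindering loading. Load CMG onto bare DNA in ATPγS, bind the roadblock, and then add ATP with excess free biotin. Run the original order alongside. Inhibition confined to that order indicates a loading defect.

Protein-free product does not prove displacement. Streptavidin stays on single strands but leaves standard biotin-dT in duplexes unaided. Use traptavidin or a PEG4 spacer, and test retention on the duplex with free biotin and no helicase.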